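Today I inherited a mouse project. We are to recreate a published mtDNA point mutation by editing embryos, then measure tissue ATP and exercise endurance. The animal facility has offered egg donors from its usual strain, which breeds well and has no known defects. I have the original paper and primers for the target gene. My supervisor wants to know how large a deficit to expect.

Before estimating anything, I need the original mutant's whole mtDNA coding sequence. In flies, CoI T300I is temperature-lethal with the harmless CoIII leucine 109, yet rescued by the proline in most stocks, including the w1118 tested. A healthy donor can therefore erase a phenotype, and my primers would miss the reason. Whether this allele has such a partner is unknown. I will sequence our candidate egg donors and use the original maternal lineage or its closest match, since sires cannot supply mtDNA. Then I will pilot ATP measurements at comparable mutation load before promising a deficit.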